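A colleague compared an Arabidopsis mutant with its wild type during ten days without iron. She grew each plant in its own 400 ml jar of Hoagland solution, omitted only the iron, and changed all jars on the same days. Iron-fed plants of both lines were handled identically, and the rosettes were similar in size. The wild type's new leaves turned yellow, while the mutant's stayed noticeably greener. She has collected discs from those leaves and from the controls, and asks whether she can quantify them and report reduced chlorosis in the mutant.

Unexpected greenness can mislead when one group has less solution per plant than another. The transporters that roots induce under iron shortage also bring in manganese and zinc, which seem to aggravate chlorosis. Plants packed together, or given less of both metals, can therefore look tolerant without any genetic advantage.

Here, every plant had 400 ml to itself. The supply of each metal, calculated as concentration × volume ÷ number of plants, was the same for both lines and ample for strong symptoms. Sulphate was retained, renewal was uniform, and the wild type yellowed as expected. Crowding cannot explain the contrast, and she should proceed with the ordinary analysis.

1. Extract each plant's discs in a known volume of pure acetone, capped and in the dark, until the tissue has lost its colour.
2. Blank the spectrophotometer with acetone. Read the clear extracts at 661.6 and 644.8 nm in a 1 cm glass cuvette.
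3. Convert the absorbances to total chlorophyll in µg/ml using 7.05 × A661.6 + 18.09 × A644.8.
4. Multiply by the millilitres of extract and divide by the combined area of the discs.
5. Treat each jar as one biological replicate. Several discs from one rosette are subsamples of that replicate.
6. Plot all four groups and test whether the effect of removing iron differs between genotypes, for example through the interaction term in a two-way analysis of variance. The iron-fed plants will show whether the mutant is simply darker under all conditions.

If the mutant loses less chlorophyll relative to its controls, she can report that it is less chlorotic under these conditions, stating the jar volume and renewal schedule in her methods. A further claim that its leaves hold more iron would require elemental analysis. For the claim she wants to make, there is no reason to regrow the plants.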